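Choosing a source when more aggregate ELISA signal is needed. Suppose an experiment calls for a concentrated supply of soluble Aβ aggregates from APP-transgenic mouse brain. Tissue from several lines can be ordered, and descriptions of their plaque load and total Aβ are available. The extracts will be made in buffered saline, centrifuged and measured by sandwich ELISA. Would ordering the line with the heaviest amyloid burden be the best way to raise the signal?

Burden can point to the wrong line. Among 18-month-old mice, tg-UppSwe carries far less total Aβ than tg-ArcSwe or tg-Swe. Its bead-homogenised saline extract nevertheless reads highest in a 3D6-3D6 ELISA after 16,000 g, and lowest after 100,000 g. The cause is unresolved, so diffuse plaques are not a dependable selection guide either.

Fix your fraction first, and trust only rankings that match your buffer, spin and antibody pair. For other ages, lines or assays, make your own comparison:

1. Bead-homogenise several cerebra per candidate at 1:5 in Tris-buffered saline.
2. Centrifuge for one hour at 16,000 g and 4 °C.
3. Mix and halve each supernatant. Respin one half at 100,000 g, keeping its partner cold in a matching tube.
4. Assay serial dilutions of both, with wild-type blanks.
5. Take the best source in your intended fraction, ignoring gaps within animal scatter.

Under the conditions described above, order tg-UppSwe for 16,000 g work if its mutant peptide is acceptable, and tg-ArcSwe or tg-Swe for 100,000 g work.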